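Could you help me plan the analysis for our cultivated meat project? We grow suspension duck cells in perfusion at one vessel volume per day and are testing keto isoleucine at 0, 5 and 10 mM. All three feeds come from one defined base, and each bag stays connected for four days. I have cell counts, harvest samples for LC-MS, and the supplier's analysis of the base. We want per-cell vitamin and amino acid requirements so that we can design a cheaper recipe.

Your first priority is to measure riboflavin in all three feeds as prepared. Keto isoleucine can deplete it before cells are involved, and your highest dose might leave less than half. Using the supplier's figure would build that loss into your recipe as a cellular requirement. The evidence is sparse and comes from CHO medium, so you need your own numbers.

1. Prepare fresh feeds and quantify intact riboflavin against an isotope-labeled standard, so that ion suppression cannot fool you. Do not rely on seeing degradation products. Check keto acid concentration, osmolality and pH as well.

2. Keep portions without cells in the refrigerator, at the feed station for four days, and under reactor conditions. Sample them over time and choose bag lifetimes accordingly.

3. If riboflavin drops by more than your assay's variation, protect the feeds from light and try a separate keto acid line or addition immediately before use. You could instead replace the vitamin or lower the control's level to match. Confirm any fix analytically, because none is validated. If the feeds always agree, leave them alone.

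4. At steady state, calculate q = D × (Cin − Cout)/Xv. Here D is one per day, Xv is viable cell density, and both concentrations must come from that reactor's own lines. Subtract the in-vessel chemical loss estimated in step 2.

5. Rerun the highest dose with riboflavin restored before assigning any growth or metabolic change to keto isoleucine. Respiration depends on flavin cofactors, though your cells may tolerate the lower supply.

6. Look for other interactions in fresh medium, adding a few intermediate doses. Flag rising or falling signals with R² above 0.8, setting aside possible ionization artifacts within 0.1 minutes of the additive's peak.

Expect thiamine to hold steady even if adducts appear at culture temperature. Free cysteine may read low because it forms thiazolidines, which the cells can probably still use.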